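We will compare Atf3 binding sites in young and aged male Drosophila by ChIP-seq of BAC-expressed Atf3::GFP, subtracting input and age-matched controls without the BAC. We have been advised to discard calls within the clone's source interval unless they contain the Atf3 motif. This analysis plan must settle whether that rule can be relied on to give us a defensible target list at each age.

The rule is suitable for assembling candidates, but it cannot certify an individual site. It removes the calls lacking motif support from an interval that, in this system, holds about a quarter of all peaks even after both subtractions. It can also lose real sites and retain motifs that are unbound.

We will apply it at both ages across the full clone. We will report the interval's count alongside counts in equal-length flanks and the expectation N × L/G, using total peaks N, clone length L and mappable genome size G.

The motif will be trained exclusively on peaks beyond the clone. Random, peak-sized windows within the clone will give its chance match rate. The higher that rate, the less weight a match will carry. All retained and excluded calls will be listed.

Any interval site underlying a claim about aging will undergo ChIP-qPCR with a native Atf3 antibody in transgene-free males, because BAC flies could reproduce the bias. We will name it as bound if it is enriched there, and otherwise leave it out of the claim.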